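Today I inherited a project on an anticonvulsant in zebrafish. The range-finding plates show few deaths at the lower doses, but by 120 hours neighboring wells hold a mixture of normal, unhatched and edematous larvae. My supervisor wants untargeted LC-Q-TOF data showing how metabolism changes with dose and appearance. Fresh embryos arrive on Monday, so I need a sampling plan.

Those neighboring wells decide my design. Fish given the same dose can be metabolically far apart, and my habit of filling a tube with dozens would erase that. One larva per sample should be feasible, because a sensitive Q-TOF can retain roughly as many good features from one as from ten. That has not held in every lab, so I will try one, two and ten beforehand and abandon singles only if filtered coverage or essential metabolites clearly suffer.

I need three doses within 1–20% lethality, also watching hatching failure. Sixteen embryos per dose go into separate wells, alongside vehicle-treated clutchmates. I will score and freeze every survivor separately, then select 8–12 per condition, both normal and abnormal. After freeze-drying, each is homogenized with beads in 500 µL of 80% isopropanol.

My only pool will be spare controls at one larva equivalent, used with blanks and dilutions for filtering. I will scale intensities to that reference's batch median, then to the clutch controls. Finally, I will mark phenotypes on the principal components, looking beyond the first few if edema dominates them.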